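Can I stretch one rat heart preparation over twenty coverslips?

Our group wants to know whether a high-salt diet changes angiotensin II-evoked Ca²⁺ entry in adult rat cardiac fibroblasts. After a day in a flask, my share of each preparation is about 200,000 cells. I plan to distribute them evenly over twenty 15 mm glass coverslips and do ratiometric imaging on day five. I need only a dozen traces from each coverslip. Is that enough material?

Cardiac fibroblast Ca²⁺ responses depend on local density, at least in adult mice. Sparse cells on glass turn myofibroblast-like in about five days, release less Ca²⁺, and can lose measurable entry. Your layout gives roughly 60 cells/mm², whereas the working target exceeds 300.

You have enough cells if you concentrate them. Seed 10,000 in a 10 µL bead, at most 6 mm wide, on each dry coverslip. Incubate humidified for 1–2 hours, add medium, and later image the center. Match density between diets. The mouse evidence is limited, so confirm the target in rats with a density series.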